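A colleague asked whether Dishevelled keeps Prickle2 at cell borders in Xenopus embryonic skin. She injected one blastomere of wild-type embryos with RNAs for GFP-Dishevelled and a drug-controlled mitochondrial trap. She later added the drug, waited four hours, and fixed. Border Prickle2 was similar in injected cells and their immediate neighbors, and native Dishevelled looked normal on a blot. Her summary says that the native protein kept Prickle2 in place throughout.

The word "throughout" is unsupported. Suddenly trapping a tagged scaffold can upset complexes that also contain native protein, without changing its band on a blot. Freed partners can regain the membrane within an hour, and adjacent cells can be drawn in. Her result therefore fits either rescue or a passing disruption shared by both groups of cells.

The most valuable change is to fix siblings as soon as GFP leaves the borders, followed by hourly batches. She should then sample cytoplasmic Prickle2 with a circle of constant area, excluding membranes, in successive cells on each side of the injected patch. Profiles averaged per embryo will show where baseline begins, and only those cells should serve as the comparison. Asymmetry needs its own score, because protein can return without its polarity.

She should also immunostain Dishevelled, vary the tagged RNA dose, and repeat with native protein depleted. Drug-only, trap-only and undosed embryos, along with a second removal method, would test for artifacts. Whether frog skin behaves like fly wing here is uncertain, and this repeat would check it.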